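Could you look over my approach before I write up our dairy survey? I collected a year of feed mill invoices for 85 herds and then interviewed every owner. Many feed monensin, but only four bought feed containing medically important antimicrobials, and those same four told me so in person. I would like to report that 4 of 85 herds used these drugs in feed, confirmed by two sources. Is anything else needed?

Yes, you need the veterinarians' records. A premix bought straight from a clinic generates no mill invoice, and owners may not mention it either. Your sources could match perfectly and still overlook about half the users. That figure rests on little evidence, so find your own number instead of doubling four.

1. Ask every practice serving these herds for sales records and prescriptions, including handwritten ones and older ones still in force.
2. Call the owners back about outbreak treatments and clinic products mixed into feed or milk.
3. Assign each prescription to a mill delivery, a clinic sale or no purchase, and check for deliveries lacking prescriptions.
4. Count every herd with a purchase or reported use, keeping unfilled prescriptions apart. Remember that buying a drug does not prove it was fed.
5. Compare sources with monensin excluded, since it will swamp the drugs you care about.

If the clinics decline, write: "At least four herds used these drugs in feed. Invoices and interviews agreed, but both may miss products supplied directly by veterinarians."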